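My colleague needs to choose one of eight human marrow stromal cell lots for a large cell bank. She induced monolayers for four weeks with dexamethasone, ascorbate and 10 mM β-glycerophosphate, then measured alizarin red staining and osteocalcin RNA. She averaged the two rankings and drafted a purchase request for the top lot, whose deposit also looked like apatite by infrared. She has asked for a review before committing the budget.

Hold the order, because the lots probably received different phosphate doses. Cells rich in alkaline phosphatase liberate more from β-glycerophosphate, with exposure climbing during differentiation and falling at medium changes. Free phosphate influences both staining and osteocalcin, so agreement between her rankings is not independent confirmation. The heaviest deposit could even be the poorest mineral.

She should repeat the comparison without β-glycerophosphate, giving every lot 3 mM added sodium phosphate at pH 7.4. Induced wells without added phosphate will show how much of the RNA signal depends on the supplement.

On day 28, she should wash and fix using Tris-buffered saline, extract in 1 M hydrochloric acid for 48 hours at 37 °C, and centrifuge. She can then measure calcium with o-cresolphthalein complexone and phosphate with malachite green. A molar calcium-to-phosphate ratio much lower than 1.63 points to precipitation, which infrared can overlook. She should rank by amount only among lots near that ratio.

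The evidence is limited and not all labs agree, so she should verify comparable phosphate in each lot's used medium before buying.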